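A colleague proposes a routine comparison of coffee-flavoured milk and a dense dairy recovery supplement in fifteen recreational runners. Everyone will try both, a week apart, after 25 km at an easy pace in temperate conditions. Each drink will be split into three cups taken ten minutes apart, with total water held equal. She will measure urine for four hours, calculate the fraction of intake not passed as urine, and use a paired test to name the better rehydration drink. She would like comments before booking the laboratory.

A retention figure based on urine counts all water passed in stool as though it were still in the body. That matters here because milk drinks are incompletely absorbed after prolonged running, even without known lactose intolerance. Responses range from no symptoms to diarrhoea. Pairing the visits removes the error only when both drinks cause equal stool water loss, which this plan cannot show.

The supplement may increase stool loss, although the evidence is thin. She should therefore log every bowel movement during the four hours, with consistency and approximate mass, and record zero for anyone who passes nothing. For the drink giving less urine, she should then calculate the mean urine saved and the mean extra stool, both relative to the other drink.

As written, the plan yields only upper bounds on retention, however convincing the paired test. I recommend going ahead with the stool log added. She can trust the ranking if the extra stool is small beside the saving. If it rivals the saving, she should report no resolved ranking unless she can measure stool water and use (intake − urine − stool water)/intake.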